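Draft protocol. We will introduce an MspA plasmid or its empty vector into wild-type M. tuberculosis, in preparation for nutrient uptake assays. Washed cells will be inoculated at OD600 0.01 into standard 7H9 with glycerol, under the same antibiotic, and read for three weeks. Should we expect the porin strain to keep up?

Comments. Adding a channel exposes a cell to more of its medium, and ordinary nutrients can then do harm if the cell is also compromised. This happens when MspA is put into a conditional eccD5 strain. Either the copper or the zinc in 7H9 inhibits it, though the iron doesn't, and it lags even unrepressed, probably because imperfect ESX-5 activity limits detoxification. Rescue tests in that strain need both metals left out.

That sensitivity requires the altered ESX-5 background as well as the porin. Your host is wild type, which grows normally with MspA at these metal concentrations. Expect similar curves, and proceed as drafted.

1. Prepare standard 7H9 with glycerol and the shared antibiotic.
2. Wash both strains and inoculate at OD600 0.01.
3. Follow them for three weeks, and compare lag and growth rate.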